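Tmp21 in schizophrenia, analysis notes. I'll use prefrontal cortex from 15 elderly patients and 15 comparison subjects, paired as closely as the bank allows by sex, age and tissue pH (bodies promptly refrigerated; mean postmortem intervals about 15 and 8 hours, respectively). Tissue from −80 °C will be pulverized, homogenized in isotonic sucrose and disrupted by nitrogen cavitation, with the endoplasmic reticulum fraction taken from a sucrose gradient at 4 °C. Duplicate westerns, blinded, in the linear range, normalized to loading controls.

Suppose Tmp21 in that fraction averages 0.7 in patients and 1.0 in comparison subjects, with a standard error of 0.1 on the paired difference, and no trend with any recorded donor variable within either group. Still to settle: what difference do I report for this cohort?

The imbalance I need to weigh is the extra seven hours of postmortem delay in patients, which pairing hasn't removed. Degradation or redistribution out of the endoplasmic reticulum could lower Tmp21, and loading controls wouldn't necessarily correct for it. To explain the whole difference, though, the loss would have to run at roughly 5% per hour. That is fast for a membrane protein in promptly refrigerated bodies with matched tissue pH. Assuming that intervals vary by several hours within each group, such a slope should also have appeared there, and it didn't. I can't exclude a small contribution, but I have no basis for subtracting one.

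Freezing and cavitation could also disturb the fractionation, but both groups receive the same treatment, and nothing suggests a differential recovery approaching 30%.

I'll report Tmp21 in the endoplasmic reticulum fraction as about 30% lower in patients in this cohort. The paired difference is −0.30 with a standard error of 0.10, giving a 95% confidence interval of about −0.51 to −0.09 (t = 3.0, 14 degrees of freedom, p about 0.01). I'll state the postmortem imbalance and the absence of within-group trends alongside it, and describe the result as an association in this fraction.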